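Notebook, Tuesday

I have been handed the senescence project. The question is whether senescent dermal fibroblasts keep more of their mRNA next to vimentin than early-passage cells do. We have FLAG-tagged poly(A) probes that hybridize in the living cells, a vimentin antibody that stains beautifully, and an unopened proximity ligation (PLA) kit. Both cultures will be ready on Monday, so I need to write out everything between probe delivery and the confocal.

My reflex is to use paraformaldehyde, as for ordinary in situ hybridization, but that could undercount the contacts I want. With vimentin, 1% PFA gives less PLA signal than methanol followed by acetone, and making it up in BRB80 doesn't rescue it. My probes will already be bound, and methanol shouldn't noticeably reduce their signal. I should therefore fix for the protein.

I'll allow 15 minutes of recovery in medium, then use methanol for 10 minutes and acetone for 2, both at the customary −20 °C, and wash three times in PBS.

Can I lean on our beautiful staining? No, because immunofluorescence can look equally good under either fixation. The evidence for methanol is also narrow, so I need to measure the difference by PLA in our cells.

I'll image about 30 cells per fixative, calculate puncta per probe volume, and repeat. Each fixative gets untagged probes and a vimentin disruption control (6 mM acrylamide, 4 hours). I'll keep whichever gives the most specific signal with probe volume and filaments preserved.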